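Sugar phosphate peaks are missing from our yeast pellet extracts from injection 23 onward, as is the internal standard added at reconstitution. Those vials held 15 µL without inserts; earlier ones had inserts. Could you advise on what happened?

The needle most likely wasn't reaching the liquid. In a standard 2 mL vial, 15 µL barely wets the bottom, so the autosampler draws air. Losing an internal standard added at reconstitution points to a failure after extraction, and the timing matches the change in vials. Your samples may well be recoverable.

1. Inject a standard from a properly filled vial. Normal peaks clear the instrument. If it is also blank, check the pressure trace, needle and, if using MS, the spray before risking samples.
2. Spin the affected vials briefly and transfer the liquid to conical inserts, tapping out any bubble at the tip.
3. If they have partly or fully evaporated, finish drying and redissolve in 15 µL of the original solvent, rinsing the whole vial floor. Use 30 µL if you have signal to spare.
4. Set the needle about 1 to 2 mm above the insert bottom and inject 2 to 5 µL of one sample. If the internal standard returns, run the rest.

Reinject an early sample alongside them to check for degradation. The internal standard should correct for volume and transfer losses, but re-extract spare pellets if signals remain poor. Treat the original injections from 23 onward as missing data, not zeros.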